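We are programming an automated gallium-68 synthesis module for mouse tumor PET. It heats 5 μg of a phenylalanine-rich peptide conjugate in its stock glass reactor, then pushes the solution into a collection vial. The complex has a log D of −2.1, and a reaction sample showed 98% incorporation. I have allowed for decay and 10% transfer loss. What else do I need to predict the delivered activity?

You need the activity left on the reactor wall. Hydrophobic residues can strand more than four fifths of such a small load on untreated glass, even for a hydrophilic complex. Provisionally assume under 20% delivery.

Fit a silanized reactor and collection vial, then run 5, 15 and 30 μg. Assay the product and drained reactor against the starting activity, correcting for decay, because this loss estimate is poorly established. Choose a mass with repeatable recovery and good biodistribution. Do not automatically minimize precursor, as moderate carrier can improve tumor uptake.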